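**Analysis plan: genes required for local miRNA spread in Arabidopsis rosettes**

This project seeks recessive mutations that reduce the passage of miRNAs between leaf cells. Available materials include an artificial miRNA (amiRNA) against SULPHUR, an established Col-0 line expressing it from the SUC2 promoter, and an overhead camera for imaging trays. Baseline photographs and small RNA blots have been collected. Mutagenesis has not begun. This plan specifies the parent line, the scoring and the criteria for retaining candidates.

**Reporter.** We will express the amiRNA from the epidermal ATML1 promoter. This choice matters most. SUC2 halos partly reflect phloem delivery through primary plasmodesmata and can persist despite defective local movement. Because the epidermis has little chlorophyll, epidermal amiRNA must cross secondary plasmodesmata to cause visible bleaching.

**Parent.** We will compare several single-locus lines for pale blades with green veins. Higher doses also stunt plants, so we will select a clearly bleached but fertile line, using our SUC2 line's amiRNA abundance as a guide.

**Validation.** Tagged P19, which sequesters small RNA duplexes, will be expressed from the mesophyll CA1 promoter. It should reduce bleaching, whereas binding-defective P19 should not.

**Scoring.** M2 seedlings will be compared with the parent by chlorotic area divided by total rosette area. We will select partial regreening across the blade, since redundancy and lethality make complete suppression unlikely.

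**Retention.** Low amiRNA abundance alone will not exclude a candidate. We will calculate mesophyll amiRNA divided by epidermal amiRNA, and treat a value below the parent's as suggesting impaired movement. A hemizygous reporter will control for reduced supply.

**Confirmation.** Retained candidates will undergo five checks:

1. AGO1 loading must be unchanged.
2. SULPHUR mRNA should ideally remain at parental levels in isolated epidermis while rising in whole leaves.
3. Immunoprecipitated mesophyll P19 should carry less amiRNA, normalised to miR159, indicating reduced arrival.
4. Carboxyfluorescein movement from the upper to the lower leaf surface will test general connectivity.
5. Plasmodesmata will be counted between layers, because counts within layers mix indistinguishable primary and secondary channels.

**Interpretation.** Normal graft transmission or root movement will not disqualify a candidate, since defects can be specific to one interface. Hits may affect general trafficking. The hit rate is unknown and evidence for ATML1's advantage is limited, so we will cross confirmed mutations into both reporters to check it.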